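When a comparison changes, how do you know which side moved?

Cells exhibit protein fragments on surface molecules called MHC. Destroy an abundant protein quickly and more of its fragment appears, but the displaying molecules can also become more numerous, probably because fragment supply had limited them. Expressed per molecule, a strong response looks modest.

The opposite befalls researchers who measure phosphate-tagged AKT, a growth-signalling enzyme, as a share of all AKT. Prolonged treatment with some inhibitors can shrink the whole pool, enlarging the share. In both cases the standard of comparison has shifted, and the final figure gives no hint of it.

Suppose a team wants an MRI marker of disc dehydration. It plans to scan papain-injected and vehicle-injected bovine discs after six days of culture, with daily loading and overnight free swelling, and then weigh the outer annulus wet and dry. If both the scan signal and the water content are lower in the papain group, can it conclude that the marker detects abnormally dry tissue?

Two instruments would agree, but both would rely on one definition of normal, and an error there passes into both. The vehicle discs occupy the position of total MHC or total AKT. If they become wetter, the scanner could be separating swollen tissue from normal tissue, and the marker would be declared valid without ever meeting a dry specimen.

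This is a real possibility. The outer annulus of control discs can gain water in culture while that of papain-treated discs remains near the native level. It isn't seen everywhere, so the team should check its own system.

That means randomly reserving discs from the same animals for scanning and sampling on day 0, with identical washing. Outer annulus should be kept apart from inner regions, weighed at once and freeze-dried to constant mass. Only if the papain group lies below these fresh discs has the marker been tested on dehydration.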